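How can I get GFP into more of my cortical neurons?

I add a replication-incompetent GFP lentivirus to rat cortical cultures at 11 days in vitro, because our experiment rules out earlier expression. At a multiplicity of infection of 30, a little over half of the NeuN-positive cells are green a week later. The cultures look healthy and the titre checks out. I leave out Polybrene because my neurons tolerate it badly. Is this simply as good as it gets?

Probably not. Maturing neurons surround themselves with a hyaluronan-rich matrix that appears to obstruct lentiviral particles, so vector alone misses cells that it could otherwise transduce.

Dissolve bovine testicular hyaluronidase in complete medium at 90 U/mL on the day. Add it warm as one-third of the final well volume, giving 30 U/mL, then add your vector. Leave both on for at least 48 hours. Expect noticeably more green neurons without detectable extra death, but don't escalate, since 100 U/mL can harm cultures. The evidence is limited, so compare labelling and survival with enzyme-free sister wells.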